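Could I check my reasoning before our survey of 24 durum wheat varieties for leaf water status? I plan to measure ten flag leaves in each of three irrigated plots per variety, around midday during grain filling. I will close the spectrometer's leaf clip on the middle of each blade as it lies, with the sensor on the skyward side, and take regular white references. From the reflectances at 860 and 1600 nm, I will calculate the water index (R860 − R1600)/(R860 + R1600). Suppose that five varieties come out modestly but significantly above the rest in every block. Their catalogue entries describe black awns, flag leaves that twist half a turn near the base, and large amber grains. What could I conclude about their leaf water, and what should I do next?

What differs in these five varieties besides, possibly, their water? Awns and grains lie outside a closed clip, so they cannot affect the optics directly. The twist can. Half a turn near the base puts the abaxial surface skyward at mid-blade, so I would probably be measuring the underside in these five and the upper surface in the rest.

Could that shift the index? Wheat leaf faces differ in ribbing, wax and underlying tissue, which can alter reflectance unequally at 860 and 1600 nm. A normalized ratio cancels only proportional changes, so a modest offset is plausible at identical water content, although I cannot assume its size or direction.

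Wouldn't my controls catch it? White references correct the instrument and would look perfect on either face. Blocking handles field variation, but the twist follows the variety into every block, so an artefact would replicate just as well as a real difference.

What about time of day or leaf thickness? Midday sampling limits the first, and the clip excludes changing sunlight. Thickness matters to interpretation, because the index tracks water per unit area more closely than hydration, but nothing stated singles out these five as thicker.

What could I conclude, then? Only that their skyward surfaces give a higher index. I am confident that variety and leaf face would be confounded, but unsure how much of the gap this explains.

What should I do next? I would identify the adaxial face from the ligule and measure it throughout the survey. In the five and several untwisted varieties, I would also read both faces at the same spot. If the gap vanishes when matching faces are compared, orientation explains it. If it persists, I would check fresh, turgid and dry weights before claiming better water status.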